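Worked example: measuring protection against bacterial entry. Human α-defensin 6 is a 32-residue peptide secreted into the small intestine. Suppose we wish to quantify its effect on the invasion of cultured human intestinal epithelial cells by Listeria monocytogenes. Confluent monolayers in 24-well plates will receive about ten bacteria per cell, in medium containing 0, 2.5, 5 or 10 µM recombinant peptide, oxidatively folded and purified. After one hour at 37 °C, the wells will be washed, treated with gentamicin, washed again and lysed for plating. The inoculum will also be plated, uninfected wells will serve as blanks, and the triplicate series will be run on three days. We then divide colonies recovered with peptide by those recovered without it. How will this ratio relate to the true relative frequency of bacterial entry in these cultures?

Gentamicin kills extracellular bacteria while largely sparing those inside cells, so the colonies represent bacteria that entered. Losses during washing, lysis and plating should be proportionally similar across wells and cancel on division. The ratio should therefore estimate relative entry.

We might wonder whether the peptide injures the monolayer, since detached or leaky cells would lose their bacteria and mimic protection. To halve the count this way, it would have to compromise roughly half the infected cells after only an hour's exposure. Some defensins do damage mammalian membranes at high concentrations, but folded α-defensin 6 has very little lytic activity. It acts mainly by assembling into nets that entangle bacteria, and the intestinal epithelium is its normal neighbour. Injury on that scale at 10 µM or less is implausible.

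The ratio thus tracks the true relative frequency of entry, within experimental scatter. We calculate it against each day's peptide-free wells and summarise across the three days. If, for example, 40 colonies replace 200 at the same dilution, the ratio is 0.2 and entry has fallen by about 80%.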